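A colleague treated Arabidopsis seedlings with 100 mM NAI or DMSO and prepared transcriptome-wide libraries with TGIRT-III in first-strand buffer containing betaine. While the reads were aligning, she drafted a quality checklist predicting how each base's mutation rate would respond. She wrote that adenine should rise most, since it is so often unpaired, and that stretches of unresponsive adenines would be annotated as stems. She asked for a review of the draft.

Reverse the prediction for now. Although adenine responds strongly in other SHAPE protocols, it can rise least when TGIRT-III reads NAI adducts as mutations. Her checklist could therefore reject good libraries and label loops as stems. Leave C, G and U unranked. Because the evidence is limited to one protocol, she should divide adenine's mean treated-minus-control rate by that of the other bases in each replicate, before normalizing. If the shortfall persists at accessible, unpaired ribosomal positions, she should suspect the assay. Quiet adenines alone should never earn a stem annotation.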